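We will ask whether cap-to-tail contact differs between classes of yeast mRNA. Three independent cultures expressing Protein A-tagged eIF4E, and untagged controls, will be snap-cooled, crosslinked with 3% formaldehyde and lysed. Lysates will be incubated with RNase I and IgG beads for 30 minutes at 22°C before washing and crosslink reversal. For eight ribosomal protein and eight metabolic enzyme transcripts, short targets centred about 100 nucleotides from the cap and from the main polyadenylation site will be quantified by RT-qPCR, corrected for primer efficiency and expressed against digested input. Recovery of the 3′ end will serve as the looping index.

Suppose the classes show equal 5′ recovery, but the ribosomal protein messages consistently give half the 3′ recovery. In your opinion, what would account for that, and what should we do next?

Let's follow a ribosomal protein message from the flask. Its class is especially sensitive to stress, so several minutes in a warm, starved pellet could change its state. Here, though, we snap-cool and fix, leaving little opportunity for signalling or deadenylation. Selectively opening half its loops while leaving eIF4E recovery equal seems unlikely.

Next it spends 30 minutes with RNase. If it escapes cutting, its 3′ end rides down with the cap without any loop. But ribosomal protein messages are generally shorter, so they would escape more often, which is the opposite of our result.

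Its 3′ target must also stay tethered to the tail-bound proteins. We have matched that distance between classes, although a short UTR could put the target within coding sequence, where protection differs. That could shift individual transcripts, but is less likely to give a consistent twofold difference across eight.

Our best reading is that eIF4E-bound ribosomal protein messages really have less frequent or less stable cap-to-tail contact, perhaps because they carry less Pab1 or eIF4G. Next we should run reciprocal Pab1 and eIF4G pull-downs, including an internal target, and measure tail lengths. If Pab1 recovers both classes' 3′ ends equally but fewer ribosomal protein 5′ ends, bridging itself is weaker. If it recovers fewer of their 3′ ends too, lower Pab1 occupancy is the likelier cause.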